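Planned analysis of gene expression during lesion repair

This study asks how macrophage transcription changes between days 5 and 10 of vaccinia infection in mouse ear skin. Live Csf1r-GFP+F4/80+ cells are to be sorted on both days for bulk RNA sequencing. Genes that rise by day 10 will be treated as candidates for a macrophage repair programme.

Cells will be divided by Ly6C and Ly6G (clone 1A8) before lysis. In this infection, although perhaps not with all strains, Ly6G+ cells carry both sorting markers on day 5 and outnumber every other reporter-positive population after day 7. Pooled libraries could therefore present a change of population as gene regulation within macrophages.

From live CD11b+ singlets without CD19, CD90 or NK1.1, we will collect Ly6C+Ly6G- and Ly6C+Ly6G+ fractions and record their abundance. Libraries will bear those marker names, and day 10 will be tested against day 5 within each fraction.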